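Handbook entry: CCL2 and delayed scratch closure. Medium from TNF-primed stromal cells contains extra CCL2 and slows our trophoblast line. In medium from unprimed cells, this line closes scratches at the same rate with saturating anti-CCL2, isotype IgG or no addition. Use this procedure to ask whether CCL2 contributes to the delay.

A single saturating dose is standard, although it can conceal rescue when migration depends on baseline chemokine. Our line moves normally in control medium under full blockade, so saturation is appropriate.

1. Add the saturating dose to both media, so that incomplete blockade cannot explain a negative result.
2. Include isotype wells with equal total IgG to reveal nonspecific effects.
3. Compare percentage closure with the isotype wells. Recovery toward the unprimed control implicates CCL2, while no recovery suggests that other mediators are sufficient to maintain the delay.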